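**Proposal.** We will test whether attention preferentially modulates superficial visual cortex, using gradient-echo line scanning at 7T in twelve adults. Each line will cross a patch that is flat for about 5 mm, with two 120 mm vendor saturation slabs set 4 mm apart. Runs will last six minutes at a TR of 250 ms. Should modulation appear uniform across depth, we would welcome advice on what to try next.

**Review.** The sampled region here is whatever two much larger suppressed regions leave behind, so its size depends on how abruptly suppression stops. For a given pulse shape, a thicker selection has a longer ramp, whatever rectangle the console draws.

With 120 mm slabs, tissue beyond your flat patch will contribute, and the readout cannot separate it out. As that cortex bends, its superficial signal can land at positions you label deep. Uniform modulation could therefore conceal a real laminar effect, and more participants would only reproduce the mixture.

Your next step should be to measure the line, preferably before recruiting. A +4 mm gap yields about 7–9 mm at some sites, whereas others must overlap their slabs to achieve this. Acquire phase-encoded images with functional timing and an unsaturated reference. Reduce the gap from +4 or +5 mm, going negative only while the centre retains enough signal.

Because tightening also suppresses the target, standard slabs are unlikely to serve below about 6 mm. Budget for programming two sharp 15 mm bands, 3 mm apart, backed by two thick outer bands, to approach 4 mm.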